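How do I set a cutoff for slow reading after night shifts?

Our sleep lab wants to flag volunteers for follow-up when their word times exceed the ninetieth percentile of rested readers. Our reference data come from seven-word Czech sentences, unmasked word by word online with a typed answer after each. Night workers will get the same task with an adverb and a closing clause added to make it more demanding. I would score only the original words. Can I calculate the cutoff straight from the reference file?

No, because that cutoff risks missing the people you want to find. In this online Czech task, groups given lengthened sentences spend about a quarter less time on the unchanged words, even though their recall is worse. A gap that size could hide substantial slowing from fatigue, and scoring only the original words doesn't remove it.

How much is due to length itself, as opposed to cohort or setup, still needs checking. Randomize rested volunteers during one period to short or long versions, with the same trial count, fillers and question types. Exclude words that end either version or directly follow an insertion, and don't subtract personal baseline speeds.

Fit log(time) ~ length * trial + (1 | participant) + (1 | item), standardizing trial and coding short as −0.5 and long as +0.5. The length coefficient b gives a percentage change of 100 × (exp(b) − 1).

Whatever the outcome, test a new rested group alongside the night workers. Unless the pilot's confidence interval excludes a meaningful gap, first try giving both groups the long sentences, and take your ninetieth percentile from those rested readers.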